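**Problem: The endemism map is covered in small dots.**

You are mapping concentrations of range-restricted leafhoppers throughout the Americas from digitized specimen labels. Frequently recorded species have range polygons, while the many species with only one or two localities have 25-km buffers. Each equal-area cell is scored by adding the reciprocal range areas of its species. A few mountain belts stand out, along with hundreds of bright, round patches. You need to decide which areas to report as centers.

The usual first fix is to impose a minimum range of one or two buffers. This achieves little. A 25-km buffer covers 1,963 km² and outweighs a 100,000-km² range about 50-fold. A two-buffer floor still leaves about 25-fold.

**Likely cause:** Most species recorded once also live well beyond their buffer. Their inflated weights pile up wherever somebody collected. The correction has to operate at the scale of their plausible ranges, which is far larger than a buffer.

**Remedy:**

1. Retain every species, but replace 1/A with **1/(A + c)**, where A is range area. Begin at **c = 60,000 km²**, which shrinks the advantage above to about 2.6-fold. This is the change that matters most.
2. Total the new weights per cell and outline centers using a fixed rule, such as the top tenth of land area.
3. Redraw with c set to 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km². Stability after halving and doubling a small constant proves little, since every version may contain the same false patches.
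4. Adopt the lowest c that clears most round patches at collecting sites while preserving compact centers supported by good documentation. If those vanish too and the map resembles species richness, reduce c. List the centers sensitive to this decision.
5. Overlay smoothed record density to look for leftover bias. Gauge its effect with a random forest of log rarity on record density, climate, elevation, biogeographic realm and the rarity of better-known groups. Tune it by spatial cross-validation, then predict with maximum density in every cell. A sizable share of center area may disappear even after damping. Regard any new centers as survey targets.

**Limits:** The starting constant rests on visual judgment and has not been checked against true ranges, so do not skip steps 3 and 4. Ranges far below c get nearly identical weights, so regional work or sedentary groups with tiny ranges may call for a lower value.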